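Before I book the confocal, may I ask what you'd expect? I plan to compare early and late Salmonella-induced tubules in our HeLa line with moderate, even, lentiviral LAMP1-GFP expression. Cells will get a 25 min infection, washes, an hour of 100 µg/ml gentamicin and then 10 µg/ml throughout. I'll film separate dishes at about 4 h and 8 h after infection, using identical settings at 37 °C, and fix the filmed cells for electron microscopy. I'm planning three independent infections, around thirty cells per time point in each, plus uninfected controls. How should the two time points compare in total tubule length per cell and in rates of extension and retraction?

The signal reports LAMP1-GFP in membranes, so ordinary tubular lysosomes could be counted as Salmonella-induced tubules. These are generally short and sparse in HeLa cells, however, and moderate expression limits reporter-driven distortion. Without induced tubulation, infected cells would resemble the uninfected controls at both times. Background is therefore measurable and unlikely to rival an established network.

Apparent slowing could also arise from imaging. Photodamage suppresses movement, but separate dishes and identical settings prevent the late cells from accumulating extra exposure. Crowding can hide moving tips, and slow acquisition can miss brief excursions. Following resolvable free ends at roughly one or two frames per second should keep these errors smaller than the expected difference.

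Gentamicin taken up by endocytosis could reach the bacteria and weaken late tubulation. It would have to inhibit them substantially, though, and a one-hour pulse followed by 10 µg/ml normally permits both intracellular replication and tubule formation.

The expected result is greater total tubule length per cell at 8 h, with slower extension and retraction. At 4 h, tubules should be fewer and shorter, rapidly growing and collapsing at roughly tenths of a micrometre per second, and some infected cells will have none yet. By 8 h, many cells should contain an extensive, branched, comparatively stable network, although some tips will still move quickly. The plan can proceed as described, with length and speed taken from the live recordings and electron microscopy supplying membrane architecture.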